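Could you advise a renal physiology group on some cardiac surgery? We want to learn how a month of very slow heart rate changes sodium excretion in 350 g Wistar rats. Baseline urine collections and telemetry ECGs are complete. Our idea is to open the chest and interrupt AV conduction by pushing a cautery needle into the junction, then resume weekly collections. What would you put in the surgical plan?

The rat AV node can be destroyed from the heart's surface. Skip the needle, which tends to grip tissue when energized and leave a lethal tear when pulled back. Apply current through a smoothly blunted wire, roughly 0.8 mm thick, seated gently between the aorta and the adjacent fat pad. Keep off the aorta itself; at 2 mm, tips usually hit it, with fatal bleeding. This sizing comes from smaller rats, and findings across groups are mixed, so confirm clearance, survival and month-long block in several Wistars first.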